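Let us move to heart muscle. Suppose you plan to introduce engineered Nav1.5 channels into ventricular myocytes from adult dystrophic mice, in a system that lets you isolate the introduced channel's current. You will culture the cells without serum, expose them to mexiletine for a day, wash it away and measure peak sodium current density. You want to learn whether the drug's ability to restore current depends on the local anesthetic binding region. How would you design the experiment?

Put two mutants beside wild type, the equivalents of human Y1767A and F1760A. That choice matters more than any other. In HEK-derived cells expressing human Nav1.5, prolonged mexiletine raises current in F1760A but fails to do so in Y1767A. Someone who tests only the famous acute-block residue therefore overlooks the dependence on its neighbor. Whether myocytes follow that pattern is an open question, which is why you test both.

Next, divide each batch of cells between drug and vehicle. Without serum, 10 µM mexiletine raises peak current in dystrophic adult mouse myocytes, though not in healthy ones. Verify that your introduced wild-type channel responds too, and change the preparation or dose if it doesn't.

Record full current–voltage curves after washout. Ask whether the drug effect differs between constructs by testing the interaction, keeping cells grouped by preparation. Examine surface expression and gating for other explanations, remembering that normal findings cannot prove binding. If either mutant responds less than wild type, conclude that its residue matters for restoring current in these cells.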